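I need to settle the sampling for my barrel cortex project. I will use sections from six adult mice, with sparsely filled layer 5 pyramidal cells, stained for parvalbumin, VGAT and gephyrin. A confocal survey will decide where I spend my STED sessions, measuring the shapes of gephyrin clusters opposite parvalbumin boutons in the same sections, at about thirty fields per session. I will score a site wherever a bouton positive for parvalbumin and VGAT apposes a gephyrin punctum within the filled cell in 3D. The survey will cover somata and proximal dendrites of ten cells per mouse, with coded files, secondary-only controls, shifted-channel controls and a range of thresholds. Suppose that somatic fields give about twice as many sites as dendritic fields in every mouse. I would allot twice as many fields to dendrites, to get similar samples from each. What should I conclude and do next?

I only need this survey to predict how many usable sites a field will give me. A somatic field may contain more membrane than one crossing a narrow dendrite, so twice the sites need not mean twice the synaptic density. That would matter for a claim about innervation, but yield per field is the right quantity for dividing microscope time.

Could the difference be spurious? Confocal blur, especially in depth, could assign a neighbour's gephyrin to my filled cell, and the crowd of boutons around a soma invites chance appositions. But I require both presynaptic markers and a punctum inside the fill in 3D, and the shifted channels estimate coincidence. Secondary-only controls, coded files and the threshold range cover background and scoring bias. A twofold difference that survives those in all six mice is unlikely to be an artefact, and it fits the way basket cells target somata.

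I might miss small, dim clusters or merge close neighbours, so STED could give somewhat different counts. Still, I am using the same sections and labels, so antibody penetration and tissue quality carry over. Bleaching during the survey is possible, though I see no strong reason for it to favour one compartment. Even if the ratio shifts moderately, I only end up with somewhat unequal samples, which costs a little precision without itself distorting the shapes I measure. Nor do extra dendritic fields give me extra animals, since the comparison still rests on six mice.

I will conclude that somatic fields yield about twice as many candidate sites in this material and go ahead as planned. Each session gets about ten somatic and twenty dendritic fields, with the same split for every mouse.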